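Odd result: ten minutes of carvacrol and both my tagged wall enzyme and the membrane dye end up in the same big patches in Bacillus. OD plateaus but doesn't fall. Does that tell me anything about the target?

It points towards the membrane, but doesn't identify your enzyme as the target. Carvacrol is known to partition into bilayers, disorder them and collapse ion gradients. That can create fluid patches which collect both dye and membrane-associated proteins, so the enzyme is probably a passenger. The OD plateau means growth has stopped without much lysis, although the cells could still be dead.

The patches might also be folds of extra membrane, which brighten everything in them. Image an unrelated, normally uniform membrane protein to check: similar enrichment suggests extra membrane, whereas an even signal suggests selective domains. Include singly labelled samples too, since bright dye patches can bleed into the GFP channel.

Next I'd run a time course at 0.5, 1 and 2 times MIC, imaging at 2, 5 and 10 minutes alongside DiSC3(5), propidium iodide and viable counts. Use vancomycin, CCCP and benzyl alcohol for comparison, include a cell-free dye control, and keep tubes capped because carvacrol is volatile. Depolarisation before or with the patches supports a primary membrane effect, and Laurdan GP will show whether lipid packing changes. If your enzyme is MurG, look between the patches too: its normal small foci tend to survive brief depolarisation but vanish with vancomycin. That is only a hint, since carvacrol may behave differently.

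I'd only pursue a wall target if you see UDP-MurNAc-pentapeptide accumulating, or wall synthesis selectively falling, at a dose that leaves the membrane potential intact.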